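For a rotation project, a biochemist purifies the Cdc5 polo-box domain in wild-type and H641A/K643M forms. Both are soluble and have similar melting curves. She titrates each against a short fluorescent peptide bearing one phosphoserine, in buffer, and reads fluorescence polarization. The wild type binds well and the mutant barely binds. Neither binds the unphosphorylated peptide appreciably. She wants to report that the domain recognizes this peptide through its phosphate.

Binding to an isolated phosphopeptide depends heavily on the two phosphate-contacting "pincer" residues, H641 and K643.

**1. When does mutating only these residues mislead?**

It misleads when signal remaining in cells is read as independent of docking. The mutant keeps roughly half to two-thirds of its ChIP signal at cohesin sites, although that recruitment needs the polo-box. The intact cleft and multiple docking sites might sustain it, but that explanation is untested. Removing recruitment there takes a cleft allele such as W517F/V518A/L530A.

**2. Does her experiment need such an allele?**

No. She is measuring a purified domain against one singly phosphorylated peptide, the setting in which pincer mutations cripple binding. She has no substantial leftover signal to explain, and her claim does not concern recruitment in cells.

**3. How should she analyze and report the data?**

She should fit the wild-type titration for a dissociation constant as usual, giving lower bounds where binding is too weak to fit. The folded mutant and the unphosphorylated peptide together support her conclusion that binding depends on phosphate recognition.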